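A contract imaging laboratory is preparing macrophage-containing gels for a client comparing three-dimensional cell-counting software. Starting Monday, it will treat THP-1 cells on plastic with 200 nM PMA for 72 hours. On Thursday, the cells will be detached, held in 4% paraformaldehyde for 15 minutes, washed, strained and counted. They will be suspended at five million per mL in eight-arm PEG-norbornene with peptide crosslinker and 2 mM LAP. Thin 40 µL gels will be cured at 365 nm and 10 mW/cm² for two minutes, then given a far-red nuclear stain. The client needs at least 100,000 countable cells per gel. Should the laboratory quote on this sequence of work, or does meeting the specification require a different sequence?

The laboratory will record a cell concentration in a tube, whereas the client needs nuclei that software can distinguish inside a gel. Start with the arithmetic connecting them. Five million cells per mL in 0.040 mL gives 200,000 cells, so half could be lost or unreadable before a gel missed the specification.

Next, ask where cells could disappear. PMA makes THP-1 cells stop dividing and stick firmly to plastic, so detachment can be wasteful, and washing and straining lose more. However, the count comes after all these steps. A poor harvest would reduce the number of gels, but each would still receive its full share. Straining also removes the large clumps that would be hardest to count.

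With living cells, we would then consider ultraviolet light, radicals from LAP and survival in a synthetic gel. These cells are already fixed, and counting does not require them to be alive. Their nuclei remain stainable, and they cannot migrate or digest the crosslinker. Washing removes free fixative that might react with the peptide, and the stated light dose is ordinary for curing a thin gel of this kind. The dye goes in afterwards, so curing cannot bleach it.

Finally, could a cell be present but uncountable? At this density, each has on average a cube of gel about 58 µm across, far wider than a nucleus. Settling could crowd them, but this chemistry typically sets within seconds of illumination. PEG is clear, the cells occupy only a percent or two of the volume, and a small nuclear dye diffuses readily through it. None of these effects plausibly hides half the nuclei.

The laboratory should quote on the sequence as written. I am confident that gels loaded with about 200,000 fixed cells will comfortably provide the required 100,000 countable ones.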